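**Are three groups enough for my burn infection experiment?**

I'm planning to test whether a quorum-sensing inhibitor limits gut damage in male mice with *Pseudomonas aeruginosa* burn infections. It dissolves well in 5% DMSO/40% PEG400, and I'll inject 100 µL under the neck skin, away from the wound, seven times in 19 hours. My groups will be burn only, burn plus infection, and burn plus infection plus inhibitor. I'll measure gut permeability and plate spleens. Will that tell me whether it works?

**Best answer**

Add infected mice that get the vehicle alone, at the same volume, site and times, and judge your inhibitor against them. Injecting away from the wound does not excuse you from this.

On such a schedule, DMSO/PEG400 itself cuts gut permeability roughly in half and lowers gut inflammation and spleen counts. Your present design would award all of that to the inhibitor. The evidence covers one strain in burned males, but your setup is close enough that you should expect it.

Your untreated infected group is still useful for showing how much the vehicle does. Allow for larger groups, since the proper controls will be less sick. They will remain much leakier than uninfected mice, so there is room to see improvement.

Don't swap vehicles straight away. The solvents may be antibacterial or anti-inflammatory in the animal, or the added fluid may simply help a burned mouse, in which case another aqueous vehicle could do the same. Neither explanation is established, and growth inhibition in broth won't decide it. Do this instead:

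1. Assign infected mice to vehicle, saline dosed identically, or no injections, all without inhibitor. Use enough to detect a permeability shift you would care about.
2. Stay with your vehicle if the gaps are clearly small compared with the effect you expect from the inhibitor.
3. Stay with it, matching volumes, if saline and vehicle help equally. That points to fluid.
4. If vehicle outperforms saline by enough to matter, the solvents are contributing somehow. Try 10–20% w/v aqueous sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin. These are only first candidates and may not be inert, so check that your compound dissolves and rerun the pilot.

Move to a replacement that passes both checks. Failing that, keep DMSO/PEG400, minimize the exposure, and power the experiment for a smaller inhibitor effect.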